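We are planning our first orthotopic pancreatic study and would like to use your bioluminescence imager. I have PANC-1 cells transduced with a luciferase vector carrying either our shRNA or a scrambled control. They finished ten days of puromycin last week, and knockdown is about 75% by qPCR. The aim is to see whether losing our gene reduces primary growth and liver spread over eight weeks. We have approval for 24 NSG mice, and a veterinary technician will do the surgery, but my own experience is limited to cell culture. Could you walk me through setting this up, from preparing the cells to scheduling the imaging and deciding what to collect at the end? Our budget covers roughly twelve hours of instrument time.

I'd use four mice to pilot surgery and signal, then ten per group. First confirm protein knockdown, test for mycoplasma, freeze stocks and compare light output per cell, since separately transduced lines often differ.

Harvest subconfluent cells above 90% viability. Prepare 500,000 to one million per mouse in 30 to 40 µL of cold 1:1 PBS and Matrigel, making double what you need. Freeze a cell pellet from each batch. Alternate groups during surgery. Have the technician inject the pancreatic tail, pause before withdrawing and record leaks, which can mimic metastasis.

Image at weeks 1, 2, 4, 6 and 8. At five mice per run, allow 90 minutes per session, leaving 4.5 hours for the pilot and endpoint organs. Shave the left flank, give 150 mg/kg D-luciferin intraperitoneally and image under isoflurane at the plateau established in your pilot, usually 10 to 20 minutes. Compare total flux from unsaturated images. Weigh and palpate twice weekly, with humane endpoints agreed beforehand.

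At the end, give luciferin, euthanize and immediately image each liver separately, because the primary masks liver signal in vivo. Weigh primaries, freeze part of each and of any visible liver deposits, and fix the remainder with liver and lungs for histology. Compare knockdown in the frozen tissue and pellets using human-specific primers, since cells with weak knockdown can take over an uncloned pool in the mouse.

PANC-1 liver spread can be sparse at eight weeks. If pilot livers are clean, seek approval to extend, or use intrasplenic injection to test colonization.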